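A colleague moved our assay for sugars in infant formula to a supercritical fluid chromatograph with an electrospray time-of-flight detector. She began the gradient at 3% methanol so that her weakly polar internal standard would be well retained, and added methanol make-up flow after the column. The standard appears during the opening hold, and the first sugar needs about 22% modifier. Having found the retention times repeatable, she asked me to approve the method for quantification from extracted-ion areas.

I asked her to try starting at about 18% first. Her standard reaches the source in mobile phase that is nearly all CO2, where the spray can pulse despite make-up flow. Areas then wander while retention times stay put. This happens during ionisation, so a time-of-flight analyser offers no protection, and every sugar result is divided by that uncertain area. The sugars do not need the low start, so the gradient can begin a few points below the level that elutes the first one, allowing for gradient delay.

Support for this change is preliminary, and her interface may not pulse. She should inject spiked formula about six times at each start and compare relative standard deviations for the standard's raw area, the sugar areas and the ratios. Scatter confined to the early peak would suggest pulsing.

She should also confirm that the sugars remain resolved. If the standard merges with the solvent front, or dividing by it worsens precision, she should replace it with one that elutes among the analytes, such as a labelled sugar.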